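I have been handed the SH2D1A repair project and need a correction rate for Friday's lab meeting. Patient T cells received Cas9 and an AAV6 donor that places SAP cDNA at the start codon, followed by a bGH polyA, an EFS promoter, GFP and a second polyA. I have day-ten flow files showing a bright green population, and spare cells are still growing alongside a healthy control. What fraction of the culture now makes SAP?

GFP with its own promoter shows only that the donor is present. Half my cells could be green with essentially no SAP, possibly because EFS suppresses the native promoter despite the polyA. Evidence for this failure is thin, so I will test it by staining SAP in edited, unedited and healthy cells. The background-corrected SAP-positive fraction is my answer, and dividing it by the GFP-positive fraction should give nearly one. If it falls far short despite correct integration, I will rebuild as stop-free cDNA-P2A-GFP without an internal promoter, so one transcript supplies both proteins.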